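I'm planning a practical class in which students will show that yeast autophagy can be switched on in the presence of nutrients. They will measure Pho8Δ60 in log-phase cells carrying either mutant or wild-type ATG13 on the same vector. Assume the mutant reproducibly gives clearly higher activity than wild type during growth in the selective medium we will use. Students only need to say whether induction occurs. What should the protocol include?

A direct comparison of the two growing cultures is enough. Extra work becomes necessary when a fed, dividing mutant sits at or barely above its control. An active allele can be overlooked that way, and four hours in hydroxyurea is then worth trying before rejecting it. Your premise is a repeatable excess with the very medium and constructs the class will use, so arrest is unnecessary for your question.

Have each group start both strains from independent colonies, using one batch of medium, and harvest at similar log-phase densities. Keep the cultures from overgrowing, since nutrient depletion can induce autophagy in wild type too. Supply a nitrogen-starved wild-type pellet to show that the assay works.

Students should lyse the cells, run equally timed phosphatase reactions, subtract blanks and normalize to protein. Pool the class data with each independent culture counted once, and plot mutant beside wild type. Use this ordinary protocol, and have them report a consistent excess as induction for that construct in that medium.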